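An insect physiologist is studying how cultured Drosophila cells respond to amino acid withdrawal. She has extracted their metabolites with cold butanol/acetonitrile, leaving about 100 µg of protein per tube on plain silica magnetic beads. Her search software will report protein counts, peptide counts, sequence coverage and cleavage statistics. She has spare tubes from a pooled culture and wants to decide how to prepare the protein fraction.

Start with the route a peptide takes to the detector. The solvent aggregates protein onto the beads, trypsin releases peptides, and the magnet holds back everything else. Only released material can be identified.

Let N be the number of identified peptides and F the number with no missed cleavage. The customary digestion score is F/N. Protein that remains on the beads contributes to neither term. If both F and N were halved, the score would be unchanged, although many proteins would vanish from the list. If an enzyme thoroughly cut only the accessible material, the score could even rise.

It follows that F/N cannot measure recovery. She must rank digests by protein and peptide identifications, coverage and quantitative reproducibility, keeping cleavage statistics secondary.

Next consider release. Extra hours would help little if the enzyme could not enter the aggregate, whereas heat might open it. That mechanism is unproven, but the practical expectation is that rapid trypsin at 60 °C finds about a quarter more proteins than standard trypsin overnight at room temperature, even when the latter has the better F/N. This leads to the following procedure.

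1. Suspend each tube's beads in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
2. Add heat-stable rapid trypsin at one tenth of the protein mass, here 10 µg. Ordinary trypsin cannot be assumed to survive the next step.
3. Mix for 40 minutes at 1,000 rpm and 60 °C.
4. Draw off the liquid on a magnet, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

The advantage belongs to the enzyme, dose, buffer and temperature together, and does not show that time itself does harm. It may also differ in insect cells, so she should give about four equal pooled tubes to each digest and compare them by the criteria above.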